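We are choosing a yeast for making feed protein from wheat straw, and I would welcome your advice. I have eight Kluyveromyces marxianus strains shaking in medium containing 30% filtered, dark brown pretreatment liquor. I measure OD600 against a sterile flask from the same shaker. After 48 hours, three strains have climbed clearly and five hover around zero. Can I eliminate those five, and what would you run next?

Keep all five for now. Your sterile flask cannot track any color the yeasts remove, and a paler broth can conceal a modest gain in cells. Wild-type and tolerant Clostridium thermocellum can both lighten poplar hydrolysate enough to read negative against such a blank. That evidence is qualitative and may not extend to yeast on straw liquor, so test your own system.

1. Restart the five in replicate, with liquor-free flasks to confirm healthy inocula. Sample immediately and then daily.
2. Measure each mixed sample against water, spin it down, and promptly measure the clear liquid with unchanged dilution and path length.
3. Subtract the second reading from the first to obtain cell OD. Pairing every sample with its own supernatant matters most, because fading may vary with strain and time.
4. Process the sterile flask likewise to catch precipitates. If the culture supernatants always match its supernatant, your original blank was adequate.
5. Credit growth wherever cell OD increases beyond replicate variation, and check the others with hemocytometer counts.

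Describe any confirmed failures as showing no growth during the period tested.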